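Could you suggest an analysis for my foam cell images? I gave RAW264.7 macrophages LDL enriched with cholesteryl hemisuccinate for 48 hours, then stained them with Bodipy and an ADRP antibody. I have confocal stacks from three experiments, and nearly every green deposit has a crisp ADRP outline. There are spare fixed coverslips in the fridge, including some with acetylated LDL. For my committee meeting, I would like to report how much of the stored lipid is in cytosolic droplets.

Stain your spare coverslips for LAMP-2, ADRP and Bodipy together before counting. After this loading, ADRP can convincingly ring lipid that other evidence places in endolysosomes, so your outlines could greatly inflate the droplet share.

Draw intensity profiles across the ringed deposits in single slices. LAMP-2 peaks flanking Bodipy indicate an endolysosome, regardless of ADRP. Set the threshold so that acetylated LDL droplets stay negative. For each cell, divide the volume with ADRP but no LAMP-2 ring by total Bodipy volume, listing double-positive and unresolved deposits separately. Results are mixed between labs, so let your own coverslips show whether this applies.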